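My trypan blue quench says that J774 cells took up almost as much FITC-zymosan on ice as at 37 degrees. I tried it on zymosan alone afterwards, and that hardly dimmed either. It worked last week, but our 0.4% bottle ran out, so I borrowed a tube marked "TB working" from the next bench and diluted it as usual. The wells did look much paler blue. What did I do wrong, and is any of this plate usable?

You most likely diluted an already diluted solution, leaving too little trypan blue to quench. That fits the pale wells and bright zymosan, and means surface-bound particles counted as uptake. Ask the owner what the tube contains and at what concentration.

If the cells are still alive and unfixed, requench with proper stock and read immediately, although the ice control only holds if it stayed cold. Otherwise, keep the readings as total cell-associated zymosan, but don't report them as internalization. Requenching fixed cells is unreliable because the dye gets inside.

Before repeating, test fresh 0.4% stock at your usual dilution on zymosan alone, looking for roughly 90% signal loss. If it falls short, try 0.2% final.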